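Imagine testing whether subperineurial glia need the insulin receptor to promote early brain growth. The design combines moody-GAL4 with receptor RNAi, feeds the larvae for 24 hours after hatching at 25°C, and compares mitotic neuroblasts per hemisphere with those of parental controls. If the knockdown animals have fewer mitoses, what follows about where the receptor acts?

Start with how the measurement arises. GAL4 drives the hairpin wherever it is sufficiently active, and the mitotic count records the combined consequence. That number contains no record of which glia were responsible. Any subtype claim therefore depends on separate knowledge of the driver's pattern.

Let N(s) be the number of glia of subtype s, and L(s) the number that the driver labels. The labeled fraction of that subtype is:

C(s) = L(s) / N(s).

A high C for subperineurial glia makes them a candidate, but does nothing to exclude other cells. For that we need the intended subtype's share of the labeling:

P = L(subperineurial) / all labeled cells.

Reading "moody-GAL4" as "subperineurial" assumes that P is near one. Under the planned conditions, however, the driver labels most subperineurial glia and a little under half of neuropil glia. That adds some 15 cells to the denominator, in a hemisphere with only about 100 glia altogether.

The definitions dictate the procedure. To obtain L, cross the stock to UAS-histone-RFP, which gives countable nuclei. To obtain N, stain all glia for Repo. To make both relevant to the mitotic counts, match age, diet and temperature, and score about ten hemispheres. To avoid circular reasoning, assign subtypes before viewing RFP, using morphology and location: the surface for subperineurial glia, the region of neuroblasts and neuronal cell bodies for cortex glia, and the neuropil edge for neuropil glia. Then calculate C for each subtype, and P.

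If labeling proves confined to subperineurial glia, keep the conventional attribution. If neuropil glia are substantially labeled, chances are good that the hairpin reaches them as well, and a repeat with a verified driver or GAL80 that spares them is worth attempting. Should the deficit persist, favor subperineurial glia. Without that result, assign the requirement to moody-GAL4-expressing cells and name both populations.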